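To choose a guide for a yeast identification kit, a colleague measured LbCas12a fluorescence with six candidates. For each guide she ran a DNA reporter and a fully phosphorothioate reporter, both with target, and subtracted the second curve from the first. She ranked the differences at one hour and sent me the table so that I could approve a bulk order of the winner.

Subtracting a modified reporter assumes that it stays intact, but activated LbCas12a still cleaves all-phosphorothioate and all-2′-O-methyl strands. The most active guides may therefore lose the most signal, which could change the ranking. Before ordering, she should rerun with a control containing locked nucleic acid throughout, as partial substitution merely delays or relocates cuts. Because other laboratories report varying outcomes, she should verify that it gains no fluorescence with target and yields no gel fragments beyond an hour. She can then rank the DNA curves against their own no-target baselines.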